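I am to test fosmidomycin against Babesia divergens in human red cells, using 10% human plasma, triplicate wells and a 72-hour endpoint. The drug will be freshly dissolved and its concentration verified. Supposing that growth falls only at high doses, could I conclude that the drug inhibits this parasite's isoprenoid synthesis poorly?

A degraded stock is the obvious worry, but fresh, verified drug answers that. What bothers me is inferring the state of one pathway from growth alone. If something else achieves the same end, a badly impaired pathway looks healthy. Clumsy mice can post normal times on a balance beam by crawling across.

My parasites might get by on prenols from the medium, and I would then underrate the inhibition. Plasmodium falciparum does this: 10% plasma protects it, probably through geranylgeraniol, and delipidation lowers its IC50 roughly threefold. I can't assume that Babesia does too.

I'll compare whole and delipidated portions of one plasma, dialysing out the solvent and restoring fatty acids and cholesterol. A lower IC50, reversed by 5 µM geranylgeraniol, would point to salvage. I won't treat either delipidated plasma or lipid-rich albumin as prenol-free, so any claim about synthesis must wait for a direct measurement.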